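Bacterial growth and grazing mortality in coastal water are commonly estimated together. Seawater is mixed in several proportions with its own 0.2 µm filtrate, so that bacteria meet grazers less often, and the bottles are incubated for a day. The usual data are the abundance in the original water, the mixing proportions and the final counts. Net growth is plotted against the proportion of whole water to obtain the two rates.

A quick calculation that multiplies original abundance by the mixing proportion overestimates both rates. Fresh filtrate commonly holds about a tenth of the prokaryotes, so diluted bottles start fuller than their labels imply. A 20% bottle starts near 30%, which adds roughly 0.4 per day of false growth.

Plan with N₀ = N × [D + (1 − D) × f], where N is original abundance, D the whole-water proportion and f the fraction passing. Take f as 0.12 (0.09-0.15) for polyethersulfone, or 0.1 (0.01-0.23) for an unknown membrane. These are provisional coastal values, so measure f for each batch by dividing the filtrate count by N, taking care to include faint cells.

Count each bottle at the start, compare with the prediction, and calculate ln(Nₜ/N₀)/t from measured values. Regress this on D, which still represents grazer abundance. The intercept gives growth and the negative of the slope gives grazing.

Include a bottle of filtrate alone. Its cells can multiply, and they are smaller and taxonomically different from those retained, so dilution also alters the community.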